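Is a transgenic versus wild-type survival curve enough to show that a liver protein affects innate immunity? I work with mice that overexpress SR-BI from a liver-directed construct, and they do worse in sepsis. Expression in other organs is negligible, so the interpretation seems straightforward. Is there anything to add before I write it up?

You need steroid replacement and vehicle arms in every genotype. Liver SR-BI can leave the adrenals almost lipid-free before sepsis and reduce their corticosterone response, even when they hardly express your construct. The resulting deaths can mimic an immune defect.

Count rescue only when steroids beat vehicle within a genotype, as harm to wild-type mice also narrows the gap. The literature is slim and steroids suppress inflammation too, so corroborate any rescue with adrenal Oil Red O staining and septic corticosterone, both compared with wild-type.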